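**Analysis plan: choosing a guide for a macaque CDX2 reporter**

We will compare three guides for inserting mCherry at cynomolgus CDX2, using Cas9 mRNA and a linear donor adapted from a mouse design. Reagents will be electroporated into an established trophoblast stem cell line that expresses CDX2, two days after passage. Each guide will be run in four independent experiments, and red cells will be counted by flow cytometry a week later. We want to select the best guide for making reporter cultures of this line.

The usual analysis compares the percentage of fluorescent live cells among guides delivered on the same routine schedule, and we will use it.

Borrowing from mouse work causes trouble when it sets the injection stage for cynomolgus embryos. There, two-cell or four-cell injection gives a much lower positive share than zygote injection, despite the two-cell advantage in mice, and the default is zygote injection with CasRx knockdown of POLQ. Our material is an established cell line. It has no zygote or cleavage stages to choose among, and the selected guide will be used in the same cells in which it is measured.

For each sample, we will gate on live single cells, set the mCherry threshold with the ordinary negative control and divide positive cells by all gated cells. Each independent experiment will count as one replicate. We will compare guides with experiment as a blocking factor and report means with 95% confidence intervals.

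Electroporation will go ahead two days after passage, and the guide with the highest mean positive fraction will be used for production.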